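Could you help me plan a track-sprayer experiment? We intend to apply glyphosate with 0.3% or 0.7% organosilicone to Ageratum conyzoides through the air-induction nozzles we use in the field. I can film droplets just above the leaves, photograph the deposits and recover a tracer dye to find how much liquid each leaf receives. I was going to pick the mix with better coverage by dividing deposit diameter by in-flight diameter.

I would not choose on that ratio. With pipetted glyphosate on Ageratum, it falls as organosilicone rises from 0.25% to 0.75%, while final wetted area increases by some 10–30%. Bubbles enlarging the in-flight diameter are the suspected cause. Whether nozzles give the same reversal is unsettled, but yours draw in air by design, and if they do give it you would reject the better mix.

Film about 20 droplets of each mix at your coarsest setting and highest boom position, and look for bubbles. Wherever you can establish a droplet's liquid volume V independently, compare its imaged diameter with (6V/π)^(1/3). Don't calculate V from the image, which includes any air.

Keep bubbly droplets in the analysis, including those that burst into wide patches, because they belong to your field spray. Apply equal liquid volumes from one boom height and photograph the settled deposits after a fixed delay. Divide each leaf's wetted area by the volume recovered from its dye, and take the mix that gives more area per microlitre.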